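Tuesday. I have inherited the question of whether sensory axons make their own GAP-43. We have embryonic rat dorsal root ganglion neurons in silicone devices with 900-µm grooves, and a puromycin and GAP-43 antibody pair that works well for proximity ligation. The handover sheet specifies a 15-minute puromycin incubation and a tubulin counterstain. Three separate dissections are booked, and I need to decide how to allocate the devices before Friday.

The standard move would be to label both sides and argue that 900 µm is too far for somatic protein to travel in time. But that assumes diffusion or slow transport. I get 1 µm/s for the crossing, an ordinary speed for fast transport. Even a trickle from those productive cell bodies could look like axonal synthesis. Blocking translation everywhere would not help me, since both sources would vanish together.

So my argument has to rest on which side receives puromycin. I need four groups per dissection.

1. I will label only axons for my main density, A. I must photograph their cell bodies too, because anything beyond a trace there means isolation failed.
2. I will label only the somatic side, check that the cell bodies light up, and count axonal puncta. That gives crossover, S.
3. I will pretreat axons with anisomycin and then label them, giving background, B.
4. I will put GAP-43 siRNA on axons alone about 24 hours before axonal labelling. If the signal is specific, it should drop.

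In every group, the treated side gets less medium so that flow runs against any leak. Pulses stay identical, with fixation straight afterwards. I will score puncta per tubulin-positive area at the same distances from the groove exits in all three cultures.

What would convince me? I want A above B with dark cell bodies, and ideally A above S too. I will calculate (S − B)/(A − B) to gauge crossover, and rerun with a briefer pulse if it is large. Taking S away from A would be wrong, as it removes a contribution that group 1 never had.

I cannot predict S. The evidence is narrow, and spreading puromycin might contribute as well as transport, so group 2 stays in. Finally, labelled chains leave ribosomes, so I will not treat the dots as exact sites of synthesis.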